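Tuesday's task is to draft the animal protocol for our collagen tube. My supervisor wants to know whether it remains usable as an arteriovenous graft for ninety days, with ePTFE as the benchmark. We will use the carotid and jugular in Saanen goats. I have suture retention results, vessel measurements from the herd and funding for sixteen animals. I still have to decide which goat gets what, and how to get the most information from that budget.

The tempting choice is collagen on one side and ePTFE on the other, giving me sixteen matched comparisons. But that gambles both of the head's main drainage routes at once. Even the benchmark material can cause venous narrowing, so there would be no safe side. Within a month or thereabouts, I could be losing goats to brain swelling, and each loss would take a whole pair with it.

I will write in one implant per animal, with the opposite jugular undisturbed. Random allocation will give eight goats to each material, four left and four right. I will call it a feasibility study unless a power calculation supports more.

Weekly imaging must cover both veins as well as the implant. Should both look narrowed, my first concern is the brain, and the vet hears promptly even if flow is excellent. Neurological changes or a swollen head trigger an emergency call.

Support for this is limited, and other groups' outcomes are mixed. I will schedule a week-six review of our vein measurements and any brain pathology to check my reasoning.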